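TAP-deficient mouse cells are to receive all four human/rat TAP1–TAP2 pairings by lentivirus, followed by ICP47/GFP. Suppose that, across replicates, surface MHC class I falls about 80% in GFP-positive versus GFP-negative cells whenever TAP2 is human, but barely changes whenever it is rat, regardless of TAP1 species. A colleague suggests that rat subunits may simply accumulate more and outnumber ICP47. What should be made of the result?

The signal begins with TAP subunits, which must pair before they can transport peptide. An unpaired subunit is degraded or remains inactive, and it does not provide the complete cavity that ICP47 binds with high affinity. The quantity that could outnumber ICP47 is therefore assembled heterodimer. Transported peptides then load class I, which travels to the surface, and comparing GFP-positive with GFP-negative cells normalises each pairing to its own output.

A general excess of rat subunits does not fit the pattern. Rat TAP1 with human TAP2 is fully sensitive, whereas human TAP1 with rat TAP2 is resistant. The suggestion survives only in a narrower form, in which TAP2 limits assembly and rat TAP2 yields many more dimers with either partner. That increase would have to carry cells from near-maximal inhibition to almost none, probably requiring severalfold more transporter or beyond. ICP47 expression also varies widely among GFP-positive cells, so the brightest should still respond if a modest excess were the explanation. This is possible, but less likely than a sequence difference, particularly as ICP47 is known to inhibit rodent TAP poorly.

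At the final step, a pairing that never transported peptide would also seem resistant, because there would be little surface class I to lose. This is unlikely for the natural rat pair, and human and rodent subunits can form functional hybrids. The GFP-negative cells already provide the check, since their staining should exceed that of the deficient parent.

The result is best read as showing that the species of TAP2 is the main determinant of ICP47 sensitivity in these pairings. Abundance is an unlikely explanation, and examining the existing data across GFP intensities would test it further. TAP1 may still contribute to binding, through contacts that either species can supply.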